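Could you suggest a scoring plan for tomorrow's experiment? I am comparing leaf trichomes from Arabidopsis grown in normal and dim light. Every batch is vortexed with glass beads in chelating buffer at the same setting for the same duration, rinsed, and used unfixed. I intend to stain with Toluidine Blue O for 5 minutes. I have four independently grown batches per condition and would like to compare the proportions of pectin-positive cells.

Your 5 minute stain is suitable. Short staining becomes misleading when trichomes are released by gentle magnetic stirring, because most then stay clear or faint at first and need about an hour. You vortex all of yours, and vortexed trichomes mostly turn pink-purple within 5 minutes. Injury probably lets the dye in, although that explanation is unproven. Go ahead as follows.

1. Keep the vortex setting and duration identical, as you intend, and alternate between the two light conditions as you work. This keeps handling from becoming a difference between groups.
2. Combine 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye in a closed tube, giving 0.01% dye.
3. Leave it for 5 minutes at room temperature. Stagger the tubes so that none sits longer while you are at the microscope.
4. Mount in aqueous liquid and photograph by brightfield with fixed settings. Code the images so that you score them without knowing the condition.
5. Classify each whole trichome as pink-purple, blue-green, mixed or faint/unstained. Both even and speckled pink-purple indicate acidic pectin. Disregard adhering clumps, which are probably leaf debris. You do not need a sucrose gradient for this work.
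6. Divide each class count by all trichomes examined in that batch, including the pale ones.
7. Compare the conditions using the four batch proportions in each group, since cells from one batch are not independent replicates. Report the individual values and the difference with its uncertainty.

Expect mostly pink-purple cells, perhaps with no blue-green ones at all. Describe your result as the fraction staining for acidic pectin, because these categories do not tell you how much pectin each wall contains. If a difference appears and you want independent support, stain another aliquot with Ruthenium Red.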